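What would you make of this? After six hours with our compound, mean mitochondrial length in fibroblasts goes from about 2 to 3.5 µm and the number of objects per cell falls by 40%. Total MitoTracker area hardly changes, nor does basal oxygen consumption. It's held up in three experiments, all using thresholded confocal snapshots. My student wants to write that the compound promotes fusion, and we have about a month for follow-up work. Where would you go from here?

The elongation looks real, but reduced fission would explain it just as well as increased fusion. Length up 75% and number down 40% fits the same material in fewer pieces. For now, I'd write "promotes mitochondrial elongation" and spend the month as follows:

1. In week one, confirm it with TOM20 staining and blinded z-stack analysis, since thresholding can merge neighbours. Check membrane potential with TMRM, and sample at one, three and six hours to find the onset.
2. Give weeks two and three to the deciding experiment. Photoactivate matrix-targeted PA-GFP and image every three to five seconds, counting fusion (content transfer) and fission events per unit mitochondrial length. Aim for 15 cells per condition in three independent experiments, with vehicle and dominant-negative DRP1 controls. Film while length is still changing, because the rates rebalance at steady state. Ordinary mito-GFP movies are a reasonable fallback.
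3. In week four, blot for DRP1 and its S616 and S637 phosphorylation, MFN1/2 and OPA1 isoforms. Check puromycin incorporation too, since inhibited translation can cause stress hyperfusion without reducing respiration.

If fusion frequency rises, your student has the claim, although that wouldn't establish a direct target. If only fission falls, write that instead. Order the reporter today, as getting it into fibroblasts may be the slowest step.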